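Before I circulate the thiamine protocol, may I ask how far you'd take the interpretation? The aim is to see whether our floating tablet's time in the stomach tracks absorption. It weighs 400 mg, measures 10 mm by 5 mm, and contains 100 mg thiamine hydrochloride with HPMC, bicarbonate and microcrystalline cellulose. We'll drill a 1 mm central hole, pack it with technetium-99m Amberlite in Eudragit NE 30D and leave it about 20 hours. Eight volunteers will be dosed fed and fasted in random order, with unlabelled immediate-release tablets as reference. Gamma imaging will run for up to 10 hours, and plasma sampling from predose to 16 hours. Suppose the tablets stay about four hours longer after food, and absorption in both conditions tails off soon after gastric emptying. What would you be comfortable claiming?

My eye goes first to the drilled hole, since the labelled tablet has to float and release like an intact one. But a 1 mm bore through 5 mm removes about 4 cubic millimetres out of roughly 400, so only 1%. You're plugging it with polymer, and the HPMC will swell around it, so I can't see that shifting emptying by hours. The 20-hour wait leaves about a tenth of the technetium activity, which you simply allow for when loading.

So I'd be comfortable saying that food prolongs the tablet's gastric residence by about four hours, and that the duration of thiamine absorption tracks residence in both conditions. That fits uptake in the upper small intestine: the tablet supplies it from upstream, then passes beyond it soon after leaving the stomach. I'd keep the claim to that relationship, since crediting the retention to floating would take a non-floating comparator.

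Plot each volunteer's emptying time against the time their absorption levels off, and go ahead and circulate it.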